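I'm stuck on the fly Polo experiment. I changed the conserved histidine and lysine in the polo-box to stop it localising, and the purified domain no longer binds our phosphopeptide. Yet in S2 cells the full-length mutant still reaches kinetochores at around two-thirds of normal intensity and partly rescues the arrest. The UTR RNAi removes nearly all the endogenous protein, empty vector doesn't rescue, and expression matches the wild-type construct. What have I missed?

You probably haven't missed anything technical. The histidine and lysine substitutions remove the phosphate contacts but leave the rest of the peptide-binding cleft intact, so they may only weaken docking in cells. Your controls argue that the residual localisation and rescue are real.

1. The cleft may retain weak affinity for its real partners, and I would test this first. One peptide in a pull-down can miss binding that matters where docking sites are densely clustered. In yeast Cdc5, the equivalent mutant keeps much of its recruitment to cohesin, and removing it takes a cleft mutation. Fly Polo may differ, so compare both types. Add the equivalent of Cdc5 W517F (human Plk1 W414F) to your mutant, or make the equivalent of W517F/V518A/L530A. Check that expression matches and the new domain still folds. Measure affinity by fluorescence polarisation, ideally with several peptides.

2. Another binding surface may contribute. The kinase domain or a different face of the polo-box domain could contact kinetochore proteins. Fly Polo already offers a precedent for phosphorylation-independent binding in Map205, although that occurs on microtubules.

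3. The small endogenous pool may be helping. It could be too little to support mitosis alone, yet enough to create docking sites or perform the functions that require docking. Try a second UTR dsRNA or another round of treatment, and see whether mutant localisation and rescue decline together.

If the cleft mutant still localises, image the isolated wild-type and mutant polo-box domains, the kinase domain with its linker, and the tag alone beside your full-length constructs. Do this with and without RNAi, because the isolated domain may need Polo activity to generate its docking sites. If the cleft-mutant domain localises, pursue another polo-box surface. If the kinase fragment localises, you have a separate targeting route. If neither does, weak contacts probably cooperate in the full-length protein.

Compare all constructs in colchicine-treated cells, using a kinetochore marker and local background subtraction. Polo is brighter on unattached kinetochores, so a mutant that delays cells in prometaphase can look deceptively well recruited.

Partial rescue could come from residual docking or soluble kinase activity, so it doesn't show that docking is dispensable. If you need to test kinetochore function specifically, tether the mutant to Mis12 and ask whether rescue improves, with a kinase-dead fusion as the control.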